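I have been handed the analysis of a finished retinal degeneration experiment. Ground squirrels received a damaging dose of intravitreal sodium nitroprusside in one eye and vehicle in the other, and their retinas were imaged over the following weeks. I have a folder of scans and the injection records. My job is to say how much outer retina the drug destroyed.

My first instinct is a paired comparison, but that requires the vehicle eye to have been spared. Nitroprusside can injure it too. If both retinas thinned equally, I would calculate no effect at all. Subtracting their changes over time would fail for the same reason.

So I need to find two things: preinjection scans, and animals of similar age and season given only vehicle. With those, I can compute 1 − final/baseline thickness for every eye, at several registered locations from day 14 onward, after the distortion subsides. Mean loss in drug eyes minus mean loss in vehicle-only animals is my estimate, with each animal counted once.

The opposite eyes get that same analysis as an outcome. I'll also have them graded masked for patchy outer band damage and count those affected. Evidence on this injury is sparse, so I can't borrow a correction factor.

If only one reference exists, I'll use it. If neither does, I can report only the difference between eyes, stating that it may underestimate the damage.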